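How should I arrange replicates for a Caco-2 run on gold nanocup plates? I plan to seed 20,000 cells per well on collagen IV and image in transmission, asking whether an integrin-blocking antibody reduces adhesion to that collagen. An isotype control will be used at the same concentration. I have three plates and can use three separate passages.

Nonspecific antibody effects would be most people's worry, but your isotype control covers those. The design also resembles one where a short-range sensor loses signal because too little sample sits against it. In general coverage assays, polyethyleneimine at 100 µg/mL can improve on collagen or bare gold for that reason, though reports conflict and it needs checking locally.

That only counts as lost signal when the coating is merely a means of holding cells. Your subject is adhesion to collagen itself, so weaker contact is the result you want to measure. Keep the collagen and your 20,000 cells. Run one passage per plate, with both antibodies and coated blanks on each, average the replicate wells, and analyse three paired comparisons.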